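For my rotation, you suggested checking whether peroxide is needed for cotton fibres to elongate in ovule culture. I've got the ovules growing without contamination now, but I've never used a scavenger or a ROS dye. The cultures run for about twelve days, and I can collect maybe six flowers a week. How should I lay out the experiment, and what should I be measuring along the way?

I'd split each flower's ovules across all treatments and count the flower as your replicate. One ovary gives roughly 25 to 30 ovules, enough for four wells of six. Collect at two days after anthesis, when fibres have already initiated, and keep your usual medium and hormones.

Spend the first round finding a dose, using 0, 0.1, 1 and 5 mM potassium iodide as the scavenger. Choose the lowest that reduces peroxide without browning the ovules. Then compare control, iodide, iodide plus about 50 µM peroxide, and peroxide alone, refreshing the medium every two days. Repeat for three weekly batches, using four flowers for length and two for staining.

Photograph every few days, and measure fibre length and ovule size on days six and twelve. A brief soak in hot water relaxes the fibres so you can comb them straight and measure them in ImageJ.

Check peroxide around days two and five. Stain spare ovules with 10 µM H2DCFDA for 20 to 30 minutes in darkness, rinse, and image with 488 nm excitation at fixed settings, including unstained controls. Focus in brightfield, because the laser itself brightens this dye.

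Shorter fibres on healthy, normally sized ovules, with less signal and some rescue by peroxide, would support a requirement. The dye responds to other oxidants too, so confirm with Amplex Red and a second scavenger, such as catalase. Days of iodide can also raise superoxide in Arabidopsis petals, but the direction varies between tissues, so check a few control and iodide ovules with the superoxide dye dihydroethidium. If that signal shifts too, shorter fibres could reflect either change.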